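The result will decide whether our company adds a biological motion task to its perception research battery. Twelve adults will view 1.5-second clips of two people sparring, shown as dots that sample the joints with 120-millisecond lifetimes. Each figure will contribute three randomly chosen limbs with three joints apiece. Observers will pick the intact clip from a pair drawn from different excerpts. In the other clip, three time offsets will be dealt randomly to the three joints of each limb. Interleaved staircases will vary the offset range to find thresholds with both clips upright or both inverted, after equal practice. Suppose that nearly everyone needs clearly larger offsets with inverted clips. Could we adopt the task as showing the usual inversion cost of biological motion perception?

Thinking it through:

Shifting joints in time preserves each joint's trajectory while disturbing its timing relative to the rest of the limb. Observers might detect that through a simple cue, such as neighbouring dots moving less coherently, without seeing a person at all. But turning the display over preserves distances, speeds and relative timing. A strategy based only on coherence would give similar thresholds in both orientations, so it could dilute an inversion cost but would hardly create one.

Sampling three limbs per figure with 120-millisecond dots discards much of the body outline and prevents prolonged tracking. Using different excerpts adds variation too, since some exchanges are more vigorous than others. Both apply equally to upright and inverted trials. If they had removed the information that makes upright bodies special, you would not get the consistent advantage you describe.

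Inversion also reverses the apparent direction of gravity along with the body's layout, so the cost could reflect familiar limb dynamics as well as familiar form. That would matter if you were claiming to isolate whole-body configural processing. The usual biological motion inversion effect includes both contributions, however, so it does not undermine your claim.

As for the thresholds themselves, equal practice removes unequal training as an explanation, and interleaving the staircases spreads fatigue and learning across them. Both clips in a pair share an orientation, so a preference for upright figures cannot select the answer. Each observer also serves as their own control. If eleven of twelve showed the same direction, chance alone would produce a split at least that uneven only about six times in a thousand.

Yes, given that result, you could adopt the task as showing the usual inversion cost of biological motion perception. I am confident in that reading, because the two conditions carry the same timing information and differ in whether the action appears the right way up.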